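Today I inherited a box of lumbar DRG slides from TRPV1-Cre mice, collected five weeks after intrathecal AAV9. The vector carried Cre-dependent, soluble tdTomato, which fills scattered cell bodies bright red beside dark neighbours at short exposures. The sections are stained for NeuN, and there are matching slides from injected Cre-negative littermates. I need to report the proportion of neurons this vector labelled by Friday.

A rushed count would inflate the denominator by including satellite glia, so I will score only NeuN-positive profiles. Can I trust the fluorescence itself? Protein counts become doubtful when a weak product, such as tagged GluCl, barely rises above background, and then hybridisation for its mRNA is the better readout. My reporter is soluble and plainly separates labelled from unlabelled cells. I will image at fixed settings, divide red neurons by all neurons for each mouse, and inspect the injected littermates for leak. These slides are all I need.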